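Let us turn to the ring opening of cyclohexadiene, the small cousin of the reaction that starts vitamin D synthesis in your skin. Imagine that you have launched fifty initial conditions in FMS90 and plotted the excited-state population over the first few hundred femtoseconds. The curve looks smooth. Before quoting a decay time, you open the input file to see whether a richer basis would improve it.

Your eye lands on omax, and you think, "If I tolerate more overlap, I will get more functions." But every child has to pass through two gates, and that single number operates both. At the first gate, the spawning point, its absolute overlap with its parent must be greater than omax. Then we run it backward to when spawning mode started, and at the second gate its absolute overlap with each existing function must be less than omax.

So opening one gate closes the other. Dial in 0.9, and good children are turned away for being unlike their parents. Dial in 0.1, and they are turned away as duplicates. With fewer places to go, population can linger upstairs, while your norm and energy look immaculate.

What should you do? Pick something from 0.4 to 0.6 and quote that decay time. This advice comes from limited experience, so rerun the same starting points across that interval. And if you want a dial that actually converges, lower the coupling threshold, csthresh, which can matter considerably more.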